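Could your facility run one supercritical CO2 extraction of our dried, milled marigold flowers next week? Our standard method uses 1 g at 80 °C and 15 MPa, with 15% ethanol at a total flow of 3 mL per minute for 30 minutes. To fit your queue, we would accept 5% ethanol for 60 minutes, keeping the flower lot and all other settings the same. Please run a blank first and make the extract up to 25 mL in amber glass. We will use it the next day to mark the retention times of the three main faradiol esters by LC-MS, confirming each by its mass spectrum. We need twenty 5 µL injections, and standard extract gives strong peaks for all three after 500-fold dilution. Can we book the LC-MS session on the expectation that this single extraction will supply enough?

Your twenty injections come to only 100 µL out of 25 mL, so even with generous allowance for vial dead volume, you will have plenty of liquid. What matters is whether all three esters will be concentrated enough to identify.

The cut in ethanol could cost you a good deal of yield. At 80 °C and 15 MPa, CO2 has a fairly low density and is a modest solvent for molecules this large, so the ethanol is probably doing real work. Doubling the time passes 180 mL of fluid through the flowers instead of 90 mL, but I wouldn't assume that makes up the difference. Much of the ester might stay in the vessel. Still, you get strong peaks after a 500-fold dilution. If we recovered just 1% of your usual amount, the undiluted extract would be about five times as concentrated as the solution that gives those peaks, assuming your usual final volume is similar. These are fat-soluble compounds, and an hour in CO2 with some ethanol is very unlikely to do that badly.

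Could the weaker solvent bring out two esters and leave the third? They share the same faradiol core and differ by a few carbons in the fatty acid chain, so their proportions may shift, but hardly by enough to make one disappear. That shift would matter if you were measuring the flowers' composition. Retention times, however, are set by the column and mobile phase, and you will be confirming each peak by its mass spectrum.

The remaining risks are small. The blank will reveal carryover from earlier users of our equipment. The extra half hour of heat is at a temperature your method already uses, and neither that nor a night in amber glass should consume much of so large a margin.

So yes, book the session, and we will run 5% ethanol for 60 minutes as you propose. I can't promise your usual yield, but I am very confident that one extraction will supply enough.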